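A radiographer might reasonably assume that a CT scanner's body-size correction works for any material. But one written for iodine expects iodine's response to size. Calcium responds less, so the software overcorrects it. Whenever you carry a calibration across to something different, you risk imposing the original's characteristics on it.

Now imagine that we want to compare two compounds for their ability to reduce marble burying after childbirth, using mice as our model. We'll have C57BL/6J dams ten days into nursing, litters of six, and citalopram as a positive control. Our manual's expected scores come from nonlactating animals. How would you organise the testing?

The manual is our iodine calibration, and the mothers are our calcium. It predicts around ten marbles out of 20, but we happen to know that these dams bury about one when their pups are present. Both compounds would look inert, and so would the positive control.

You can switch off a software correction, but here you must change the test conditions. Swapping cages won't do it. Take the pups to another room and keep them warm. Let the mother acclimate for 30 minutes, give her 20 minutes with the marbles, and check that vehicle animals bury plenty. Then set your doses in mothers, because the modest evidence available says that five days of citalopram at 5 mg/kg can nearly stop separated dams burying while doing nothing measurable in females that have never given birth.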